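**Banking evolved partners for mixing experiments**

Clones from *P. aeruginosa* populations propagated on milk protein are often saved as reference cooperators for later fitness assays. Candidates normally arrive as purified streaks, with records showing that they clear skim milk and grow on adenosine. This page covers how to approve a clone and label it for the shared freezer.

1. Withhold the cooperator label initially. Both recorded tests miss rpoS mutants, which exploit others' extracellular aminopeptidase and may account for one colony in four.
2. Streak candidates on medium whose only nitrogen is N-acetyl-L-glutamate. Reject weak growers and nongrowers, as they probably lack RpoS function.
3. Run parental and rpoS controls alongside, because the test is supported only in PAO1.
4. Before banking a passing clone, confirm strong growth in the liquid version and alone on casein, since partial defects can escape detection on agar.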